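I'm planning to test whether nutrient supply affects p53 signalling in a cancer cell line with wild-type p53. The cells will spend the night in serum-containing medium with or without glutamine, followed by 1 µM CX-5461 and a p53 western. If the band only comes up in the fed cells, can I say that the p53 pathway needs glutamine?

Not from that blot. Glutamine withdrawal suppresses p53 induction by this dose in several cancer lines, but the pathway can be intact. In deprived HCT116 cells, 1 µM does not even lower pre-rRNA, while 10 µM lowers it and raises p53. That rescue isn't established in other lines, so test it in yours.

After 16 hours with or without 4 mM glutamine, give vehicle, 1 µM or 10 µM for 8 hours. Include an MDM2 inhibitor such as AMG 232 as a positive control. Alongside the western, measure pre-rRNA by RT-qPCR of the 5′ external transcribed spacer, comparing each sample with vehicle in the same medium.

If pre-rRNA falls alone, look at translation and your positive control. If p53 rises alone, suspect DNA damage and blot for γH2AX. If nothing moves at either dose, check the stock and label nascent RNA.

Keep 1 µM if it shifts both readouts in the deprived cells. If only 10 µM does, work there or titrate down, and conclude that p53 can still respond without glutamine.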